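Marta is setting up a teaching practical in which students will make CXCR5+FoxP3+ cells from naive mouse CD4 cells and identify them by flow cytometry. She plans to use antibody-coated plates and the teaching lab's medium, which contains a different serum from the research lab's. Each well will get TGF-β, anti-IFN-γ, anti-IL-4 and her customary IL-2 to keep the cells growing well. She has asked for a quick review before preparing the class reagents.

The IL-2 is the item to question. It belongs in an ordinary Treg practical, but it suppresses CXCR5, so the class should expect plenty of FoxP3 and little in the double-positive quadrant. Activated cells secrete enough IL-2 themselves to support FoxP3 while still expressing CXCR5.

Marta should delete it and have students add 5 ng/mL TGF-β and both blocking antibodies as they plate the cells. She should not substitute IL-6 and IL-21, which leave scarcely any FoxP3+ cells by the day 3.5 readout.

The pared-down medium normally produces something like 40% double-positives, although that figure isn't established across sera. A rehearsal in the teaching medium should therefore cover five replicated conditions: the revised recipe, no TGF-β, added IL-2 (40 ng/mL), added anti-IL-2 (10 µg/mL), and added IL-6 plus IL-21. If none outperforms the wells missing TGF-β, she should confirm that her stock is active and went in at plating.

I recommend writing the handout with TGF-β as the only cytokine, and amending it only for an addition that repeatedly improves the double-positive count.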